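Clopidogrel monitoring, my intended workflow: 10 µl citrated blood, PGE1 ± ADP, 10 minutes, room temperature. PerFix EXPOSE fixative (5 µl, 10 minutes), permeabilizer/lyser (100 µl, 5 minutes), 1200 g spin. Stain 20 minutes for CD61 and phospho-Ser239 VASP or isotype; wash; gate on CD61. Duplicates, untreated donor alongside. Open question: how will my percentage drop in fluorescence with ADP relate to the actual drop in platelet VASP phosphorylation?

Let's follow one platelet. PGE1 raises its cAMP, and VASP becomes phosphorylated within minutes. ADP opposes this through whichever P2Y12 receptors clopidogrel has left unblocked. That blockade is irreversible, so it survives our handling.

Could the phosphorylation drift before we read it? Fixative arrives while both agonists are still present, and ten minutes of fixation followed by detergent should halt signalling before the spin and stain. Our platelet never waits alive in agonist-free buffer, so appreciable drift is unlikely.

The antibody then binds roughly in proportion to phospho-Ser239, on top of some background. If our readings were 100 and 30 with a background of 5, we would calculate a 70% drop against a true 74%. Subtracting the isotype removes most of this small error.

So our percentage drop should track the actual drop in Ser239 phosphorylation approximately one for one, perhaps slightly underestimating it. Using isotype-corrected fluorescence, we subtract the PGE1-plus-ADP value from the PGE1 value, divide by the PGE1 value and multiply by 100. The untreated donor should show a large drop, roughly 70% or more, and effective clopidogrel treatment should make it smaller.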